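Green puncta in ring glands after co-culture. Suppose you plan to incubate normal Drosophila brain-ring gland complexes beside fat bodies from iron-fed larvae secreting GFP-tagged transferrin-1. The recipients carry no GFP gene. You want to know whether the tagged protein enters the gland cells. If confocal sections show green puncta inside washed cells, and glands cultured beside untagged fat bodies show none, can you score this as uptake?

Yes, read the images in the usual way. GFP misleads when it is made to stand for iron delivery. In cultured prothoracic glands left iron-starved by AGBE knockdown, for example, hemolymph from iron-fed ferritin-GFP larvae relieves the starvation signs without leaving detectable GFP. A dark gland in that experiment cannot rule out ferritin as an iron source.

Here the question is whether the tagged protein itself gets in, and you would be looking straight at its signal. You are drawing no conclusion from missing fluorescence and making no claim about iron. The protein is also transferrin-1, whose uptake into normal ring glands and brain is visible by GFP imaging. The recipients cannot make the label, the untagged control accounts for autofluorescence, and the optical sections place the puncta inside cells.

Outline the gland cells, measure their green signal at the same settings as the control and subtract background. Report the result as uptake of transferrin-1-GFP.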